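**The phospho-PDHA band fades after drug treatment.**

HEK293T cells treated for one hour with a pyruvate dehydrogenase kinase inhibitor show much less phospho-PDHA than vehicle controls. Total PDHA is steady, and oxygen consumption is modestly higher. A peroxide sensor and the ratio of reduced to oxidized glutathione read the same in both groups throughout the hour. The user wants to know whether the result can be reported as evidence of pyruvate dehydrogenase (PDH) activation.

Yes, the usual interpretation applies. A fading band becomes misleading when a treatment raises oxidants, as peroxide, methylglyoxal or catalase inhibition does. Three cysteines on the DLAT subunit can then oxidize and inhibit PDH despite dephosphorylation, while glutamine use lifts respiration. Laboratories have had mixed results with that effect, so check it by direct assay if you later work with oxidants.

Here, both redox readings matched the controls for the whole exposure. Phosphorylation remains informative, and the drug's known action explains its decline. Complete the analysis in the ordinary way.

1. Harvest treated and vehicle cultures at the same density and time. Lyse them on ice with protease and phosphatase inhibitors so that phosphate is not lost during handling.

2. Load equal amounts of protein, with both groups on the same gel. Probe for phospho-PDHA, total PDHA and a loading control.

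3. Choose exposures within the detector's linear range, and subtract local background from each band. A saturated control band would understate the change.

4. Divide the phospho-PDHA signal by total PDHA for each sample. Then divide that ratio by the matched vehicle ratio. A value below one means there is less inhibitory phosphorylation.

5. Repeat with independently treated cultures, and report the average change with its uncertainty. Duplicate lanes from one lysate count as one sample.

6. Normalize oxygen consumption to cell number or protein, and present it as supporting evidence.

7. Write, "Kinase inhibition reduced inhibitory PDHA phosphorylation, consistent with PDH activation." Add an enzyme assay if you need the size of the activity increase, since band intensity does not convert directly into a rate.

This conclusion does not require thiol labeling, antioxidant rescue or DLAT mutants.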